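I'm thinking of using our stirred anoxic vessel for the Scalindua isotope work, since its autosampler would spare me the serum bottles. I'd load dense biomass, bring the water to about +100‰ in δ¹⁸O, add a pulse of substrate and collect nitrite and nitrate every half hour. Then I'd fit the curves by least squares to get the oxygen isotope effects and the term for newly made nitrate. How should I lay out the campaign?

Frequent sampling will give me smooth curves, but all at one water value. I still have dense Scalindua, nitrite exchanging oxygen within hours, and effects that come out of a fit. Those estimates drift with the label, so I should expect oxidation to look more negative and reduction more positive in heavier water. More time points can't expose that.

I need four waters, from unlabelled to around +110‰, with three runs each. I'll share every harvest across all four and shuffle their order, since one vessel means consecutive runs.

Each run gets its own fit with an exchange term. Then I'll plot against water δ¹⁸O the oxygen effects, the nitrogen effects and E, which is ⅔ of the oxidation effect plus ⅓ of the water-incorporation effect. Movement in nitrogen too would suggest run differences or parameter trade-offs, without clearing the label.

None of this removes the drift. I'll merge runs across waters only if the data pin down the estimates and they agree. Failing that, I'll tabulate them by water and propagate the range.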